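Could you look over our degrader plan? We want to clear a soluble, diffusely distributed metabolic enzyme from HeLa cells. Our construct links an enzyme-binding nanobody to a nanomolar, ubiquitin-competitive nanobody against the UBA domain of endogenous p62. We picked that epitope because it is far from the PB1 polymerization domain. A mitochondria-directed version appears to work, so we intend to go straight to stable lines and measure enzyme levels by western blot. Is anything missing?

Your working version targets mitochondria, whereas your enzyme is dispersed. A mitochondrial surface can cluster many receptors by itself, but soluble cargo relies on p62 oligomers to concentrate LC3-interacting motifs. A UBA nanobody can disrupt those oligomers despite an intact PB1 domain, so mitochondrial clearance could hide a defect that matters for your enzyme.

Before making stable lines, compare soluble, self-oligomerizing and mitochondrial mCherry-GFP reporters, scoring red-only puncta and protein loss. Include p62 fused directly to the targeting module as a positive control, and verify dependence on p62 and ATG5. If the fusion clears soluble cargo while your recruiter clears only dense cargo, suspect disruption.

Test that by size exclusion, titrating nanobody to excess over p62 subunits and collecting through the free-nanobody peak. Full-length p62 moving from the void toward the assembly-defective K7A/D69A mutant indicates disassembly. In that case, choose a recruiter that preserves oligomers. Chemically multimerizing the enzyme may not be enough, and the required density is unknown. The evidence comes from one nanobody, so yours may behave differently.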